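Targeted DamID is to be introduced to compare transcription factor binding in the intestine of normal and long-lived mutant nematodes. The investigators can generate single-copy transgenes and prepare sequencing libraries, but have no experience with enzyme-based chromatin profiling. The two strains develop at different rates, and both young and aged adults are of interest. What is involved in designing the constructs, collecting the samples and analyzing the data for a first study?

Build two single-copy transgenes, a Dam fusion to the factor and a nuclear Dam-only control, at the same landing site, then cross both into the mutant. Use an intestinal promoter such as ges-1, followed by mCherry, two stop codons and a frameshift before Dam. Rare translational reinitiation keeps Dam low enough to limit toxicity and saturation. Check intestinal mCherry at both ages, and test fusion function separately by rescue.

Grow worms on dam-negative E. coli, because methylated bacterial DNA otherwise swamps libraries, and confirm that longevity persists on this food. Time collections from each strain's own L4 stage, for example adult days 1 and 7, removing progeny by daily filtering or settling. Three replicates of both constructs, genotypes and ages make 24 samples.

Start with a few thousand worms each. Extract DNA gently, cut with DpnI, ligate adapters, digest with DpnII and amplify. Pilot young adults first, including nontransgenic and no-DpnI controls.

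Sequence 10 to 20 million reads per sample, calculate fusion over matched Dam per GATC fragment with damidseq_pipeline, and test genotype, age and their interaction across replicates. Inspect Dam alone too, since accessibility changes shift ratios.

Methylation persists in nonreplicating cells, so aged samples include earlier binding. If age-specific binding is central, make expression inducible with a recombinase from the outset.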